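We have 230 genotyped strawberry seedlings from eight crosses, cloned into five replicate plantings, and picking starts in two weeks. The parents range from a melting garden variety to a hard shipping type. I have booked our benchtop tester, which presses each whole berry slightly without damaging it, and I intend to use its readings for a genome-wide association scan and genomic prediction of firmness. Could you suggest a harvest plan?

Make two hand scores your primary traits. Train assessors together to rate skin by thumb rub (1 very fragile, 9 very strong) and flesh by gentle squeeze (1 very soft, 9 very firm). These can capture much more genetic signal than compression, possibly because compression blends skin, flesh, size and turgor. Run the tester before anyone squeezes the fruit, and adjust each score for picking date and assessor. The evidence is limited, so compare heritability and cross-validated genomic prediction in your seedlings. Keep both scores unless the tester matches them on both counts, however well the methods correlate.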